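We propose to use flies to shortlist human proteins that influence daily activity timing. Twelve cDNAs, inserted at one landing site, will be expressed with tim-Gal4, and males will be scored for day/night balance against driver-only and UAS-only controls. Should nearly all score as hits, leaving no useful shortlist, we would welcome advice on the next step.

The screen's blanks contain nothing comparable to the material being tested, so any effect common to such material will count as specific. Assays for tagged protein in delivery particles have this weakness: untagged particles also give signal, which buffer blanks miss.

Here the counterpart of an untagged particle is a fly making an irrelevant protein, and without it the hit list may be inflated. Unrelated proteins under tim-Gal4 can alter day/night balance while sparing period and rhythm strength, perhaps by burdening the cells. Parental lines cannot expose that.

I would put lacZ and luciferase at the same landing site and include both, driven and undriven, in every run. Shortlist only candidates that differ consistently from both driven references and from their own parental controls.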